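Read hastily, a sugar-chain peak that disappears when fucosidase joins a digest must contain fucose. Apparently it needn't. The kidney-derived enzyme can carry traces of another activity, which probably uncaps the chain and lets the rest of the digest trim it. Fucose then gets overcounted.

My other reading concerned alpha-1-antitrypsin. Medium from blood cells given this protein suppresses an inflammatory signal with some commercial preparations and hardly at all with others, probably because manufacture alters one reactive group. Equal protein doses don't remove the difference. Both times, knowing how much of the named ingredient went in says too little about what the preparation will do.

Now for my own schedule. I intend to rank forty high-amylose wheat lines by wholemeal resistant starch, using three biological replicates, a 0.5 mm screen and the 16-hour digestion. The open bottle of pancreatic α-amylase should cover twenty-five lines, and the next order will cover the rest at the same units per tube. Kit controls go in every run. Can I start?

Partway through, I'm replacing one preparation with another on the strength of a stated dose. Anything else that differs will be attributed to the later samples. Matching my units resembles matching that protein concentration, though I can't infer either mechanism here. The last fifteen lines could rise or sink together, and I'd select the wrong parents.

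Equally labelled α-amylase lots can give wholemeal values twofold apart while agreeing on kit controls and purified starch. The gap isn't constant across flours, so ratios can move as well.

Before starting, I'll secure enough of one lot for all forty and aliquot normal and high-amylose reference wholemeals for each run. I'll then retest the shortlist with another lot, reporting the two sets separately wherever they disagree.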